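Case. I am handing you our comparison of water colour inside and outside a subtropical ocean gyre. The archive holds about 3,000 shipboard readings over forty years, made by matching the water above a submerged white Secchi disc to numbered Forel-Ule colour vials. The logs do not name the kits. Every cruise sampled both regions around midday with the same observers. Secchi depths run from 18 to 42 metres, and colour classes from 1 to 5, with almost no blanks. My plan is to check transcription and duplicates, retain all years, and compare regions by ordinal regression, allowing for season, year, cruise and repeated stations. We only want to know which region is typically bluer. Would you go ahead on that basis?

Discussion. What reaches the observer's eye is partly light reflected from a white disc, so the instrument contributes to the colour being recorded. From my knowledge of the method, colour is usually judged at half the Secchi depth, which here would be 9 to 21 metres. The disc therefore sets the length of the light path, and that length varies with clarity. Could this reverse the comparison? A disc can shift the apparent hue, but in clearer water it hangs deeper, beneath more water absorbing red and yellow light. Water richer in pigment still absorbs more blue and looks greener. I would expect some distortion of absolute colour with the order preserved.

The vials are traditionally solutions of coloured metal salts, which can age and vary between batches. With unnamed kits, that would trouble me if we wanted a forty-year trend. But every cruise visited both regions with the same observers and presumably the same kit, so an offset falls on both sides and is largely absorbed by the cruise term. A false contrast would require kits to change systematically at the gyre boundary, which is hardly plausible.

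The scale also has an end, and the bluest water cannot score below class 1. If observers had left unmatchable water blank, we could have lost the bluest stations selectively, but there are almost no blanks. Such water was presumably scored as 1, which ordinal regression treats as an open-ended category. Ties there could hide how much bluer a region is, yet readings extend to class 5, and we only need the direction.

Finally, the sea surface mirrors the sky, and the ship casts a shadow. Midday sampling on shared cruises keeps those conditions broadly comparable. Cloudiness might differ between regions, but I see little prospect of it overturning a consistent colour contrast across so many cruises.

None of these possibilities gives me a credible route to the wrong answer, and I am confident the archive suits the question. I would go ahead exactly as proposed.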